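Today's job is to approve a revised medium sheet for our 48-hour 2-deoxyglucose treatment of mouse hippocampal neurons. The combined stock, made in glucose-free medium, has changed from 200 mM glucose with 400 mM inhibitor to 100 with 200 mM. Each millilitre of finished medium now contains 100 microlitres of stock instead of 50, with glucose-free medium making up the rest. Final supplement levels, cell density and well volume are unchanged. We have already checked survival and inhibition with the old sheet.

Rejecting this sheet because both sugars were halved would confuse the stock with what the neurons receive. Scaling down at a constant ratio can increase death when glucose in the well falls, even to a level harmless without inhibitor. Here, though, twice as much stock goes in. The old stock was diluted twentyfold and the new one is diluted tenfold, so both deliver 10 mM glucose and 20 mM inhibitor. Our earlier checks therefore still apply. I'll sign the sheet and run the experiment with our usual controls.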